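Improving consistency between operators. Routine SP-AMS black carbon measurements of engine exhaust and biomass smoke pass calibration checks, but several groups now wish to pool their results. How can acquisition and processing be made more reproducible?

Start by having every group process the same raw files, one each for engine exhaust, flaming smoke, smoldering smoke and filtered air. Any disagreement must come from processing, so this separates analyst choices from instrument differences at little cost. Then agree on a short protocol covering these points:

- Use one batch of Regal Black, with a common size such as 300 nm and the same treatment of particle mass and multiple charging.
- Record laser power, beam profile and alignment, because passing a calibration does not guarantee equal sensitivity to differently shaped particles.
- Adopt one method for collection efficiency, allowing different values for fresh engine soot and coated smoke. Beam width probe measurements help justify them.
- Match vaporizer configuration and laser switching where possible, and label data where they differ.
- Share one software version and template, fixing the carbon ions fitted, the ionization efficiency convention and the organic correction to C1+, which matters most for smoke.
- For biomass smoke and its calibration, sum only C1+ to C4+. C5+ and larger clusters can greatly inflate black carbon in smoldering smoke, probably through laser charring of organics. Check this cutoff against thermal-optical filters, especially before extending it to engine soot, where large clusters can be real.

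Next, run the instruments side by side on bare and coated soot, with each operator doing their own alignment. Reasonable starting targets are 5% agreement on shared files and 20% between instruments. If meeting is impractical, circulate an SP2 (whose laser can also char organics) or compare against filter elemental carbon analyzed by one laboratory.

Archive signals in Hz for each carbon ion alongside every correction factor, so the pooled results can be recalculated when conventions change.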